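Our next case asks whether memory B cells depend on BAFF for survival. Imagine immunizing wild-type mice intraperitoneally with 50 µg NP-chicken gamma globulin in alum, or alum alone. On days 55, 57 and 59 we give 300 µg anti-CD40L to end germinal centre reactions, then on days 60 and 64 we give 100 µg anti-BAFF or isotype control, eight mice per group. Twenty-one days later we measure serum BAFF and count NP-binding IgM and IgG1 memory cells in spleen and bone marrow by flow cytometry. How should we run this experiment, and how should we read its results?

Memory cells counted at the end reflect formation, survival, location and recognition by the stain. Anti-CD40L shuts down germinal centre supply in both groups, so later differences should mainly concern existing cells.

Those cells might relocate instead of dying. However, mouse blood normally holds only a few percent as many B cells as the spleen, so concealing a halving of splenic memory would require roughly a tenfold or greater rise in circulating memory, sustained for three weeks. That is unlikely, and terminal blood and lymph node samples can check it.

At staining, naive NP-binding cells could enter the IgM gate, and their expected depletion could resemble memory loss. Alum-only mice receiving each antibody measure this background. Memory markers such as CD73, CD80 and PD-L2 reduce it, whereas CD21 and CD23 are unsuitable because their expression depends on BAFF. The final number must also be absolute, since losing most naive cells inflates memory frequencies.

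The experiment can run as designed, counting NP-binding, CD38-positive, GL7-negative memory cells per spleen and per femur, with IgM and IgG1 analysed separately. Follicular B cell depletion should confirm effective blockade, because serum assays may detect antibody-bound BAFF or be blocked by the antibody. Fewer memory cells above the matched background would support BAFF-dependent maintenance of that subset. Unchanged numbers despite strong follicular depletion would indicate relative independence over these three weeks, without excluding survival on residual BAFF.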